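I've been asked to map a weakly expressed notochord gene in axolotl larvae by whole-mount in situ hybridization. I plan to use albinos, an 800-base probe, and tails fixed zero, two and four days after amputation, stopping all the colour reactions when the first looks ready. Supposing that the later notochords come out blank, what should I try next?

I'd be letting the most exposed specimen set the conditions for enclosed ones. Anything applied from outside works more slowly on well-wrapped material, so a schedule that suits easy samples under-reports difficult ones. Cellulose analysts meet this when an hour in strong acid dissolves fine powders but leaves some of a coarse grade behind, probably because acid soaks in slowly. Their glucose figure then comes out low.

My coarse grade would be the healed tail, and I could record a decline that never happened. In Xenopus, reagents enter a newly cut notochord easily, but poorly once wound epithelium covers it a day later. For axolotl that is only a suspicion. I can test it by hybridizing on sections of healed tails, where a hidden transcript should show up.

If it does, I'll rebuild the whole-mount conditions around the healed samples. I'll borrow what recovers signal in one- and two-day frog tails: proteinase K for 15 minutes, washes of 10 minutes each in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. I'll pilot the enzyme from 10 µg/mL at room temperature, looking for notochord staining with an undamaged blastema and pale sense controls.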